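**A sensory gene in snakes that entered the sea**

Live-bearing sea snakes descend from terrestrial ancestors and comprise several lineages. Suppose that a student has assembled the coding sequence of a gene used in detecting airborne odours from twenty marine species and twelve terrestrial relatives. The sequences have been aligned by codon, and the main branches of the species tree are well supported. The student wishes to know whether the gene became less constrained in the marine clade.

Answer this question for each major lineage before answering it for the clade. The RELAX model relates dN/dS, written ω, in two sets of branches through ω(test) = ω(reference)^K. Selection is relaxed when K < 1 and intensified when K > 1. Placing every sea snake in the test set imposes one K on them all. A dominant lineage can then yield significant intensification, in a well-converged fit, while its sister is significantly relaxed. How often this happens is not established, so check it in the data at hand.

1. **Map the damage.** Mark confirmed frameshifts, early stops and splice defects on the tree. Unshared defects suggest independent losses. Keep alignable pseudogenes with the affected codons masked.
2. **Choose groups in advance.** Use the deepest well-supported divisions, stopping before a group has only a few short branches. Do this for intact genes too, as relaxation can precede loss.
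3. **Fit the entire marine clade.** Regard this estimate as preliminary.
4. **Fit each group alone.** Include its internal branches and explicitly assign the same terrestrial reference every time. Other marine groups stay unlabelled and must not enter the reference. Apply a multiple-testing correction.
5. **Compare directions.** This is the decisive step. When the K estimates agree, the pooled value is a reasonable summary. When they disagree, draw conclusions by group, and refit the pooled model without the group that appears to drive it.
6. **Cross-check.** Consult the mutation map and branch-model dN/dS. Pseudogenes within an apparently intensified group suggest mixed regimes or alignment errors. Remove them and refit to assess the intact copies. Analyse related genes with identical partitions to judge whether the change is particular to this gene.

Smaller groups have less power, so nonsignificance does not demonstrate unchanged constraint. Nor does relaxation demonstrate lost function. For sequences too decayed to align, RELAX is inapplicable, and the argument rests on the disabling mutations.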